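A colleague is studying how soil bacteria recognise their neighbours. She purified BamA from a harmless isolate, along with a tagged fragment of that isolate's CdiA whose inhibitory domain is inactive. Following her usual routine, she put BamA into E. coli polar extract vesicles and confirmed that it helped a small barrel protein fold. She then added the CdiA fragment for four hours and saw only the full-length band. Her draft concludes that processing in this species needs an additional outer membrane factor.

The conclusion is premature, because the lipid alone could explain the intact band. Even the characterised BamA-binding CdiA fragment shows no detectable cleavage in polar extract. Her folding control does not settle the matter: CdiA apparently binds BamA and inserts on its own, with different lipid requirements. Nor is extract a faithful outer membrane, as it lacks lipopolysaccharide.

She should repeat the experiment in DMPC, at about 600 lipids per BamA, beside identically prepared empty liposomes. She should mix 2.5 µM receptor with 1 µM fragment freshly diluted from urea, hold it at 25 °C for four hours, and score cleaved/(cleaved + uncleaved) from an N-terminal tag blot. Receptor-free cleavage is no reason to avoid DMPC, since it is normally only around a tenth.

The preference for saturated C10–C14 PCs, peaking at DMPC, rests on one fragment. She should therefore also vary chain length and headgroup for her pair, each with and without receptor. If cleavage remains poor, pelleting the vesicles and washing with carbonate will help separate failed insertion from failed cleavage.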